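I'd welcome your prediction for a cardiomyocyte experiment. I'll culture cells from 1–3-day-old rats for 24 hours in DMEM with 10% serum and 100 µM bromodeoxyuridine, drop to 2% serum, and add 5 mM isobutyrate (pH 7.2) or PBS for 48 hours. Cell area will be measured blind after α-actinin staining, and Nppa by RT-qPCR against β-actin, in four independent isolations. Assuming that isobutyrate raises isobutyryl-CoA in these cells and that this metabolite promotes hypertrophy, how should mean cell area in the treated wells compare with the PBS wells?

I picture a freshly isolated myocyte spending its first day attaching and spreading in rich serum, while bromodeoxyuridine restrains the dividing fibroblasts. When serum falls to 2%, its growth drive eases, leaving it healthy and with room to respond. Isobutyrate then enters within minutes, and some becomes isobutyryl-CoA. At 5 mM, the medium holds a large reservoir, so the stimulus should persist through the 48 hours and the accumulated growth will still be there at fixation.

Would the cell be injured instead? The neutralised solution delivers no appreciable external acid load, and the brief internal acidification from weak acid entry should be corrected within minutes. The sodium salt adds roughly 10 mOsm to about 330, which is minor. Some CoA will be tied up, but the cell has ample glucose and a route for disposing of isobutyryl-CoA through valine catabolism. To reverse the result, toxicity would have to shrink or detach a substantial share of the myocytes, which seems unlikely with this exposure. Cell density and sarcomere pattern in the α-actinin images would reveal it.

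I also wonder about histone deacetylase inhibition, since that can suppress cardiomyocyte hypertrophy and would be a serious concern with 5 mM n-butyrate. The branched isomer is a much weaker inhibitor, however. Partial inhibition could trim the response or nudge transcript levels, but I have no good reason to expect it to override the growth signal assumed here.

I therefore expect mean cell area to be larger with isobutyrate than with PBS, probably with higher Nppa as well. The assumptions do not fix the size of the effect, but my rough guess is an increase of a few tens of percent, judged by comparing treated and control wells within each of the four isolations.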